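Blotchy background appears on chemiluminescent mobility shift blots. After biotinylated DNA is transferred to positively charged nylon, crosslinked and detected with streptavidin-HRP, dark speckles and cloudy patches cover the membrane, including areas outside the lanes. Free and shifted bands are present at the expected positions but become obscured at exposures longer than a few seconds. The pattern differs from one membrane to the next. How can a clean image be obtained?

The likeliest cause is aggregated streptavidin-HRP or precipitate in the blocking and wash buffers, made worse by uneven washing. Your bands are in the right places, so leave the binding reaction alone and change these things together:

- Spin the conjugate at 10,000 g or more for 5 minutes at 4°C and pipette from the top, since aggregates give sharp speckles. Mix it into blocking buffer before it touches the membrane. Use the specified dilution, which is 1:300 for LightShift but often 1:10,000 or more for concentrated stocks.
- Warm the blocking buffer and wash concentrate to 37 to 50°C until completely clear, because their detergent precipitates in the cold. Filter out any remaining particles and let them cool to about room temperature before use. Avoid milk, which contains biotin.
- Keep the membrane wet and moving freely from blocking onward, as drying and poor coverage cause cloudy patches. Use one minigel membrane per clean tray with about 20 ml of solution. Block for 30 minutes, incubate with conjugate for 15, then move to a fresh tray for five or six 5 minute washes.
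- Cover the membrane evenly with substrate for 5 minutes, drain it by touching an edge to tissue, and image between clean plastic sheets without puddles or wrinkles.
- Use fresh transfer buffer and blotting paper with well rinsed sponges, and remove any adhering gel. Handle the membrane by its corners with clean forceps and powder-free gloves.

To find the source without running another gel, take one unused piece of nylon through the whole detection and a second through everything except the conjugate. Spots on only the first implicate the conjugate, buffers or washing, while spots on both suggest contaminated substrate, trays or membrane. If both are clean, look at the transfer.

If background persists, replace the conjugate and try it two to four times more dilute, then change the membrane lot. You should be able to expose for several minutes.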